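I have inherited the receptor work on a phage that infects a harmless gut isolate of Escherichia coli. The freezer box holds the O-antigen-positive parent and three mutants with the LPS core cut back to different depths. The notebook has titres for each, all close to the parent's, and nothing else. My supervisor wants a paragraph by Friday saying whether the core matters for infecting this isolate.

O-antigen hangs from the outer core, so a mutant with a shortened main chain has lost both structures. My three mutants may therefore display proteins that are covered in the parent. The phage could be entering through one of those while depending completely on a core sugar in normal cells.

What I need most is a core change that leaves O-antigen in place. In Typhimurium that would be ΔwaaB, but I must establish this isolate's core type and choose a side-branch gene to suit it. I will check the mutant's ladder by silver staining, because a thin coat could expose proteins again. I also need a complemented strain, plus ΔwaaL as the rough, complete-core reference for the old mutants.

Then I will titre everything and measure adsorption, even where plaques look normal, as 1 − (supernatant titre / cell-free control titre). A resistant branch mutant that complementation rescues would establish a need for that sugar. A sensitive one would leave the main chain unresolved. Evidence for such route switching is narrow, so Friday's paragraph will call the question open.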